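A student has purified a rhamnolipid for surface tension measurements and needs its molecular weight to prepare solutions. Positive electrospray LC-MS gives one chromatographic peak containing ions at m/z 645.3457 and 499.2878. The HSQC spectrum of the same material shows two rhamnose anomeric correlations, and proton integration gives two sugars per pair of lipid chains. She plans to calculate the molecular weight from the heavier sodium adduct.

Ions made in the source inherit the elution profile of the compound that supplied them. Electrospray can remove rhamnose and apparently also add it, so a coeluting pair 146.0579 Da apart could come from either compound. A weak heavier ion tracking a mono-rhamnolipid is therefore suspect.

NMR, however, observes molecules that have never entered the source, and each rhamnose contributes one anomeric correlation. This material already carries two sugars in solution. It follows that the lighter ion is an ordinary fragment, and her calculation stands: 645.3457 − 22.9892 gives a monoisotopic mass of about 622.36 Da.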